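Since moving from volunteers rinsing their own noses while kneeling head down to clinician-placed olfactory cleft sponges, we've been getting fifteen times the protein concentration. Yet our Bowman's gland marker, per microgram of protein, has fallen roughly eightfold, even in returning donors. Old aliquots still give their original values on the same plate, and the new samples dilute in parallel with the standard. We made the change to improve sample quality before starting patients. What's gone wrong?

Most likely the sponges are adding respiratory mucus protein to your denominator. Fifteen times the protein with an eighth of the ratio means the marker per mL has nearly doubled. Your controls argue against an ELISA fault.

Olfactory mucosa is patchy and lies deep in the cleft, where saline can pool but even a well-placed sponge probably touches mostly respiratory lining. I'd go back to the rinse: 1 mL of 37°C saline in one nostril, kneeling forehead to floor for one minute, then stand, collect and snap freeze.

Confirm this for your marker in a few donors, using the two methods in opposite nostrils. Divide each marker-to-protein ratio by that from a ten-minute respiratory sponge, and choose by this enrichment rather than protein yield.

The mechanism isn't settled, and two other causes could contribute:

- Sponge contact can cause plasma leakage and cell damage, even without visible blood. Compare albumin (plasma), hemoglobin (bleeding) and LDH (cell damage) per microgram in stored samples of both types.
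- The sponge may retain your marker. Run a known sample through one, and change the material or add a salt and mild detergent elution if recovery is poor.

Also run a blank sponge with any anesthetic spray through the protein assay, since lidocaine can inflate BCA readings.

Keep sponges for patients who can't manage the position. Shield them on the way in and out, try a two-minute dwell, avoid rubbing, and spin out cells before freezing. Report marker per mL alongside the ratio, and keep the two methods separate.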